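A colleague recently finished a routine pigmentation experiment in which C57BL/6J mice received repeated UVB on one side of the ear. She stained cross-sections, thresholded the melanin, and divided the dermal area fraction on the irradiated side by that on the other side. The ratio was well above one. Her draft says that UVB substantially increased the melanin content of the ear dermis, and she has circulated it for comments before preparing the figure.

As written, the draft probably overstates the local increase and may claim an overall gain that never occurred. Its denominator can respond to treatment: under repeated one-sided UVB, shaded dermis can lose pigment while the whole dermis stays near normal. With equal baselines and a conserved total, a ratio R means a true fold change of only 2R/(1 + R), so a ratio of four would mean 1.6-fold.

That formula cannot rescue the analysis, because conservation is unproven and the pattern has limited support. The revision needs matched sham-irradiated mice, processed alongside the treated ones.

She should remeasure dermal melanin as positive area per millimeter of ear and average by mouse. She should then report three treated-to-sham ratios with confidence intervals: the irradiated face, the shaded face, and both summed, always matching anatomical sides. If the faces move oppositely and the sum holds steady, the finding is an altered distribution, which does not show that pigment crossed the cartilage. Until shams are available, her sentence should say only that the sides differ.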